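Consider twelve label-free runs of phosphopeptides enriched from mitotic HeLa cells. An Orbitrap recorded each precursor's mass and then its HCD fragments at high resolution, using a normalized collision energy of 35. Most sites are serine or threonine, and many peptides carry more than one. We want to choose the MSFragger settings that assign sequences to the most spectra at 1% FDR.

Precursors are weighed intact, so n phosphates add n × 79.96633 Da. Energetic collisions then remove most phosphates, leaving fragments unshifted or shifted by 79.96633 − 97.97689 = −18.01056 Da. Identifying the sequence therefore requires only the total added mass.

Accordingly, use labile mode with offsets 0, 79.96633, 159.93266 and 239.89899 on S/T/Y, delta mass localization and that fragment remainder. Delete variable phosphate, which predicts fragments that seldom survive. Offsets alone should yield roughly 15% more matches than both together, an advantage that fades near energy 25. Localize afterwards with PTMProphet in lability mode.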